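Can a procedure manufacture something that was never in the sample? When PCR copies long and short versions of one transcript together, strands of unequal length can pair, leaving a loop. These hybrids can appear as extra gel bands and pass for new splice forms.

Protein chemists meet a similar surprise when tagging extra sulfur on cysteines. Subunits joined in pairs can emerge as tagged single subunits, probably because tagging breaks a fragile bridge. The mechanisms differ, but each step does more than its assigned job.

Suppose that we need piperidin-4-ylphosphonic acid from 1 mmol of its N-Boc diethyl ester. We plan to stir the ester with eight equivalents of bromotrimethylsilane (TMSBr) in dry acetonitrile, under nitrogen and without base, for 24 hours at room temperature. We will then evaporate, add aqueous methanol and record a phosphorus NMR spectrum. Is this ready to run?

Several products will share this flask for hours, and products left together can combine. As the two kinds of strand find each other, so can the unmasked amine and the two equivalents of ethyl bromide released from the ester. As with the protein, the final analysis may conceal the change, since a single phosphorus peak does not exclude an altered nitrogen. We would overestimate both purity and yield.

The plan needs amending, because ethyl bromide can alkylate the amine even at room temperature without base. Unlike paired strands, this product cannot be melted apart, so it must be prevented. Include both 3-mercaptopropyl silica, to capture the ethyl bromide, and triethylamine. Reasonable starting amounts, to be tried at reduced scale first, are 3–4 mmol each of thiol and base. Add the TMSBr at 0 °C, stir at room temperature, and filter before evaporating. After hydrolysis and desalting, check for N-ethyl methylene protons near 3.2 ppm.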